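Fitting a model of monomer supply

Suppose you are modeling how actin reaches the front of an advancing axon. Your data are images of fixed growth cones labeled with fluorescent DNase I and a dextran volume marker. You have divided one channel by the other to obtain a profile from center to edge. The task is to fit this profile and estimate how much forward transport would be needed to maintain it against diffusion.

Before fitting anything, measure how much staining in each region survives the removal of soluble actin. Dextran accounts for thickness, but the profile still includes probe bound to mitochondria and filament pointed ends, which the model would treat as diffusing monomer.

Permeabilize about a dozen living sister growth cones for 3–5 minutes in osmotically matched, cytoskeleton-stabilizing buffer with 1% Triton X-100 and 10 µM each of phalloidin and taxol. Wash once and fix. Stain and image them alongside fixed-first cells, subtract background, and calculate for each region:

f = mean DNase I after live extraction / mean DNase I in fixed-first cells.

Dextran plays no part in f because it washes out.

The organelle-rich center probably has the largest f, making the measured gradient too shallow and the fitted transport too weak. That expectation rests on little evidence, so let your own values decide. Fit both the original ratio R and R × (1 − f), bootstrapping both groups. Present both fits, since this unvalidated correction assumes that all monomer leaves and all other binding sites remain.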